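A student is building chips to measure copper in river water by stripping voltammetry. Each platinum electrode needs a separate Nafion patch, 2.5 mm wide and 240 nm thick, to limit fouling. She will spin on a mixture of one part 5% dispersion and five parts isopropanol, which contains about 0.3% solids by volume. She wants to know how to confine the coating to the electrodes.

Question 1. Is 2.4 µm of resist, ten times the patch thickness, a safe choice for liftoff?

She should not assume so. The liquid depth is approximately the dry thickness over the solids volume fraction, here 240 nm / 0.003 = 80 µm. Low steps surface late in drying, favouring an unbroken film that can tear patches off.

Question 2. What should she start with?

She should use 15–20 µm of a resist such as AZ 4620, whose walls should divide the dispersion while it remains mobile. She then spins at 750–1000 rpm for 3–10 seconds, cures in a convection oven at 120 °C for 20 minutes, and lifts off under stripping conditions established on a coupon.

Question 3. How can she tell whether it suits her chips?

The advice reflects a single laboratory's work, and the explanation is only plausible. On her coupon she should measure thickness inside the patches, scan for raised edges and count losses and bridges. If bridges appear, her first adjustment is to apply less Nafion.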